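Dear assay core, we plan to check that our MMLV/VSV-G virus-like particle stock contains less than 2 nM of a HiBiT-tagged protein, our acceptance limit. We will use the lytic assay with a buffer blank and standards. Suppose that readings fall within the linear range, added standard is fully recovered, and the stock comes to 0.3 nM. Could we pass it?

Quenching would be the usual fear with a low reading, but full recovery of added standard answers that.

Your blank does omit the carrier along with the tag, which lets carrier effects pass as specific ones. In flies, likewise, controls making no extra protein can credit one protein with activity shifts that unrelated proteins also cause, possibly through expression burden. Untagged MMLV/VSV-G particles do give light here, so claiming detection would require them as a control.

However, you are asking only about a ceiling. Background adds signal, so removing it could only put you further below 2 nM. Use the buffer blank as planned, pass the stock, and record 0.3 nM as an upper bound.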